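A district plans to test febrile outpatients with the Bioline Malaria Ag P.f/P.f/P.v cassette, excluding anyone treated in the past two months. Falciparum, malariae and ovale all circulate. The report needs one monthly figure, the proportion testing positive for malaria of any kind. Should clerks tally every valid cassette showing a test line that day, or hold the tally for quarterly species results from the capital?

Antigen lingering after cure is the familiar worry, but excluding recently treated patients largely removes it.

A subtler issue is that species labels are being used among relatives that routine validation leaves out. A marker shared with such relatives adds them to its supposed target's count. On this cassette, malariae and ovale can produce the falciparum parasite lactate dehydrogenase (pLDH) line alone. Laboratories differ on this, so anyone assigning species should check it locally and call that pattern "species unresolved".

For that error to matter, however, the answer must depend on species. A patient with malariae who triggers the falciparum line has malaria, and belongs in this numerator. Correcting the species would leave the total exactly where it was.

The clerks should therefore tally on the day. Count each valid cassette with any test line once, divide by all valid tests, and report the result as malaria test positivity.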